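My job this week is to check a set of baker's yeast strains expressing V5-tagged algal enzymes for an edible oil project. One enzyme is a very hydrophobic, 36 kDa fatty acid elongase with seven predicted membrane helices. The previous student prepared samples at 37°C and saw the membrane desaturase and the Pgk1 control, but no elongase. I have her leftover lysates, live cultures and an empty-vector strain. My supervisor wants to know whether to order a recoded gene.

A Western band forms only from protein that stays dispersed in SDS and travels into the gel. Very hydrophobic proteins can clump when warmed, which is why people avoid boiling them. Yet even 37°C can be enough to lose a faint band. Each protein has its own tolerance, so the desaturase and Pgk1 cannot vouch for the elongase. I will mark it as unconfirmed and try room temperature before ordering anything.

1. I will harvest fresh elongase and empty-vector cells. Cooling her leftovers may not undo any aggregation.
2. I will wash the pellets, break the cell walls while keeping the samples cool, and digest with DNase I before any SDS goes in. Otherwise the unheated lysate will be too stringy to load.
3. I will add one volume of room-temperature 2× Laemmli, reaching 2% SDS and 5% β-mercaptoethanol.
4. I will divide each lysate immediately. One tube stays at room temperature and its partner goes to 37°C, both for about 45 minutes. If material allows only one, I will use room temperature.
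5. I will run equal amounts in neighboring lanes, with the empty-vector samples treated identically, and take a long exposure too. The clearest specific band decides the temperature for this enzyme.

Membrane proteins can run about 20–25% small, so a specific band around 28 kDa need not be a breakdown product. If I see one at twice the expected mass, I will heat a separate aliquot to 80–85°C. Losing that band while keeping the monomer would support a dimer.

Support for the room-temperature rescue is slim, and aggregation is only the likely explanation, so I will let my own lanes decide. If neither shows anything, it will be time for immunofluorescence, different extraction or transfer conditions, and a look at the plasmid and its transcript.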